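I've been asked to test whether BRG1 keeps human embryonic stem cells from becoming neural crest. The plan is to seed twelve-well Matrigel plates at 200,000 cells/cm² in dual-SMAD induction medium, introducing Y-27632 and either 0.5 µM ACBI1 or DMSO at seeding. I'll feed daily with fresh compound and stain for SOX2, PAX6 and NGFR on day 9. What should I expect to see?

Laying out the calendar, I see that the protein starts to disappear at the very moment the cells receive their instructions. Even quick removal takes some time, and what a protein has done can outlast it. If a decision begins straight away, it may begin in cells that are still effectively normal.

Here, induction would get going while BRG1 is being cleared. Probably either the remaining protein acts in those first hours or the chromatin is slow to change; which of these applies is unknown. With this schedule I should expect NGFR at the DMSO level and few SOX2/PAX6 double-negative cells. After nine days of dosing, that would look like good evidence that BRG1 doesn't restrain crest, and I'd be wrong.

So ACBI1 has to precede induction, fast as it is. I'll add 0.5 µM in pluripotency medium on day −1, confirm BRG1 loss and retained OCT4 and NANOG in spare wells on day 0, and keep dosing daily. That arm should give something like a tenth NGFR-positive crest by day 6. To locate the sensitive period, I'll run one series starting on days 0, 1, 2 and 3, all treated to the end, and another starting on day −1 and washed out on each of those days.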